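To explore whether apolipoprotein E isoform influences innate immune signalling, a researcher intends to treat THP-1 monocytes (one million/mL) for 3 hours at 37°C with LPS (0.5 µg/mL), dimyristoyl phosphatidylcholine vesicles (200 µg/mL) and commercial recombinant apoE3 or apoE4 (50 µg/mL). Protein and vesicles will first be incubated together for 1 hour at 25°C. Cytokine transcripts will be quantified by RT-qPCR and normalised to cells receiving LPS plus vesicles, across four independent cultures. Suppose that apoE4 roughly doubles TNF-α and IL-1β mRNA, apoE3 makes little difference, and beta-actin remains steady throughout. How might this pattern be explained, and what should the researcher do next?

The likeliest explanation is that apoE4 enhances the inflammatory response of LPS-stimulated monocytes, whereas apoE3 does not. The researcher should next run an apoE dose series with and without LPS, measure secreted cytokines, and follow NF-κB activation to locate the effect.

Could the added materials be responsible instead? The vesicles are present in the reference and both treatments, so their own effect is already accounted for. A vehicle shared by the two proteins would affect apoE3 cultures too. Endotoxin could differ between preparations, but even 1 EU per µg of protein would contribute roughly 5 ng/mL, about 1% of the LPS deliberately added, which is far too little to double the response. Steady beta-actin also argues against a normalisation artefact.

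An isoform effect is mechanistically reasonable. ApoE4 has arginine in place of cysteine at position 112, which alters its conformation and lipid binding. This could change how LPS reaches TLR4, or how membrane cholesterol and lipoprotein receptors tune the downstream signal.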